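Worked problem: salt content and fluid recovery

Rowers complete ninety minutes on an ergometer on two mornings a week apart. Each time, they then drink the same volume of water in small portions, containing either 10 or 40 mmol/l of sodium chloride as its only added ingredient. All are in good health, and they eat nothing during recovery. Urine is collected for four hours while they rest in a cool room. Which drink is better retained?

A hasty ranking from urine can pick the wrong winner when one drink sends more water into the stool. That happens when carbohydrate, as in concentrated milk drinks, escapes absorption after exercise and holds water in the bowel. These rowers receive only dilute salt water, so there is no carbohydrate to malabsorb, and their water intake is matched. The usual calculation is therefore appropriate. Compute retention = (intake − urine)/intake for each visit, take each rower's difference between drinks, and report the mean difference with its confidence interval.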